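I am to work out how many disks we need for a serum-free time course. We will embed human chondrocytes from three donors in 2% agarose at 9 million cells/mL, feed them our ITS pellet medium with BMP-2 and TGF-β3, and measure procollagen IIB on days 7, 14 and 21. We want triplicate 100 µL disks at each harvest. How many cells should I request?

The usual objection is that disks from one donor aren't independent, but we have three donors to serve as biological replicates.

My count does assume that a medium borrowed from aggregates will sustain scattered cells until the last harvest. That can fail when a cell type depends on its old surroundings, perhaps for contact or anchorage. Serum-free-expanded marrow MSCs can die in agarose by day 10 on this medium, and for them I would include 5% SPE-IV expansion medium throughout induction. But the problem takes a susceptible cell, and mine are chondrocytes, which survive in this same gel and medium.

So I can budget normally. Three harvests in triplicate make nine disks per donor, or 27 altogether. At 900,000 cells each, that is 8.1 million per donor. I'll request 10 million to cover pipetting losses and use the pellet medium as written.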